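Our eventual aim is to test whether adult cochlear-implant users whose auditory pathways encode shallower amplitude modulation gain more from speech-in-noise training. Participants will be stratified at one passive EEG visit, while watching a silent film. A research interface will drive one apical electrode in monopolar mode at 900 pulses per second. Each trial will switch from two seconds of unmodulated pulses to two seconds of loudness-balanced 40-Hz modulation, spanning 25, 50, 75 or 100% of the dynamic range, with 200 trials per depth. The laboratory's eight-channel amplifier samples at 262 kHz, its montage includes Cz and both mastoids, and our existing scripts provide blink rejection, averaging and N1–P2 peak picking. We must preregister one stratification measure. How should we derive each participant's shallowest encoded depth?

Each trial offers two signals: an N1–P2 response to the switch and a steady-state response following the 40-Hz modulation. The existing scripts favor the first, but the intended trait is modulation encoding.

N1–P2 shows that something changed. A residual loudness mismatch could evoke it, and near threshold its small peaks depend on attention, adaptation and picking error. A participant could therefore encode the modulation without producing a convincing change response. The steady-state response reflects envelope following more directly, and 200 trials supply nearly 400 seconds per depth for an objective test at one known frequency.

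Its main danger is stimulation artifact, which also contains 40 Hz and is large in monopolar mode. Averaging and filtering cannot separate it. However, pulses arrive every 1.11 milliseconds, and this amplifier takes about 290 samples in that interval. That should allow each pulse to be cut out and bridged using samples taken after its artifact has largely decayed. Lingering tails remain a risk, particularly beside the implant, which favors Cz against the opposite mastoid.

Eight channels are enough because no localization is needed. The film should help maintain wakefulness, and blinks contribute little at 40 Hz. Four depths give only a coarse threshold, but ordered categories suffice for stratification.

I would preregister the 40-Hz steady-state threshold. After interpolating across pulses and discarding the first 300 milliseconds of modulation, I would apply Hotelling's T-squared test at 0.05 to the trialwise complex 40-Hz coefficients. The threshold is the shallowest significant depth with all deeper depths also significant, with participants who fail at 100% forming a separate category. Before registration, I would run one pilot check that amplitude and phase stabilize as the interpolation window lengthens toward one millisecond, and fix the window accordingly. The unmodulated segment cannot provide that assurance because it lacks the 40-Hz artifact. I am moderately confident in this choice, with artifact decay the main uncertainty.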